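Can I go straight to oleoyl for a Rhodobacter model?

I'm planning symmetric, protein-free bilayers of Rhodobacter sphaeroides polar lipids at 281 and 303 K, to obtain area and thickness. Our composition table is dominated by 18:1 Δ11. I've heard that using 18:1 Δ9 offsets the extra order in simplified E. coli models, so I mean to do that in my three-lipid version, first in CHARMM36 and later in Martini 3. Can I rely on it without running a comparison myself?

No. The swap largely restores structure in reduced E. coli polar lipids in CHARMM36, but it isn't established for other extracts, and labs don't all get the same result on the excess order itself. If your native reduction is already accurate, looser-packing Δ9 chains could introduce an error. Here is how to decide.

1. Build the full mixture from your composition table. This is the reference that the smaller model must reproduce.

2. Calculate its saturated, unsaturated and any cyclopropanated fractions. For each class, use Σxᵢnᵢ/ΣxᵢNᵢ, where xᵢ is the mole fraction of a species, nᵢ is how many of its chains belong to the class, and Nᵢ is its chain count. Cardiolipin has four.

3. Design three native-chain lipids around your own extract's fractions. Give saturation priority, even if a species must carry two unsaturated tails. Be especially wary of picking palmitoyl-oleoyl lipids for everything. That fixes saturation at 50%, which can partly gel a cold bilayer rich in phosphatidylethanolamine despite the Δ9 chains.

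4. Run independent replicates of the full and reduced native mixtures at 281 K with identical settings. After equilibration, compare area per lipid, thickness and tail order. You may be looking for only about 0.05 nm in thickness, so sample well enough to resolve that.

5. If they agree, leave the chains alone. If the reduction is smaller in area, thicker and more ordered, try Δ9 at unchanged saturation and compare again. Keep it only if the area and thickness you need now match.

6. Make a separate decision for Martini 3, against a full mixture in that force field. There the swap overshoots for E. coli lipids, leaving them too expanded, thin and disordered, so a CHARMM36 success doesn't settle the matter.

Wherever neither reduction matches, or you can't spare the time for the comparison, run production with your full Rhodobacter composition.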